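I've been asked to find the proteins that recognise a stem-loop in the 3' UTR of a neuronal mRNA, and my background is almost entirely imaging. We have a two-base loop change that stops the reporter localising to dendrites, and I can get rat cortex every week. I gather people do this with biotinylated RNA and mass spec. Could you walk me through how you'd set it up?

I'd compare the wild-type stem-loop with your two-base mutant by quantitative mass spec. Both will pull down hundreds of proteins, so you're looking for reproducible enrichment. Talk to the facility first, and plan four independent preparations.

1. Order both RNAs, HPLC purified, with a biotin-TEG and about ten native flanking bases on each side. Check in RNAfold that the mutant keeps the stem.
2. Heat to 90 °C for two minutes, chill on ice, then fold for 20 minutes at room temperature in 20 mM HEPES pH 7.4, 150 mM KCl and 2 mM magnesium chloride.
3. Bind about 100 pmol to 50 µl of magnetic streptavidin beads, checking that both RNAs load equally. Include a beads-only control.
4. Homogenise cortex in the same buffer, ice cold, with 0.5% NP-40, 1 mM DTT, and protease and RNase inhibitors. Spin at 16,000 g for 15 minutes and preclear with bare beads, since brain is rich in biotinylated enzymes.
5. Incubate each bait with 1 to 2 mg of protein and 0.1 mg/ml yeast tRNA for an hour at 4 °C.
6. Wash three times, then twice without detergent, change tubes, and submit for on-bead digestion and label-free or TMT quantification.
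7. Rank by wild-type to mutant ratio and consistency. Keep proteins that appear in both, because the real one may bind the mutant weakly.

Pilot it first with a known pair, such as an AU-rich element and a blot for Hu proteins. Use RNase-free reagents, check on a urea gel that your bait survives the lysate, and match the animals' age to when localisation occurs.

If background dominates, titrate the tRNA or add heparin. If weak binders wash off, try 254 nm UV crosslinking. If binding needs intact cells, proximity labelling on an MS2-tagged reporter is the better route.

Your imaging then supplies the decisive test: knocking down the right candidate should make the wild-type reporter behave like the mutant.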